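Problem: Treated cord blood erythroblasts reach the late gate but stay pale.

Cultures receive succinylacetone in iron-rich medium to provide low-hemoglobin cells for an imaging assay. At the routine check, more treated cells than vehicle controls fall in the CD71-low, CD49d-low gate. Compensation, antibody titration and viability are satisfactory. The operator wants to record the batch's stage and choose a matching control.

**Possible cause:** Succinylacetone blocks heme synthesis. Heme-starved, iron-loaded cells can lose both markers while staying immature, so CD49d cannot corroborate CD71. This is extrapolated from limited evidence in ALAS2 mutants.

**Remedy:** Assign stage from coded May-Grünwald-Giemsa cytospins, judging size and nuclear condensation. Restage after rescue with hemin, since 5-aminolevulinic acid enters upstream of this block. Recovery of mature forms supports a heme-dependent lag. If the batch lags, collect vehicle controls earlier, when their morphology is no more advanced, instead of matching by gate.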